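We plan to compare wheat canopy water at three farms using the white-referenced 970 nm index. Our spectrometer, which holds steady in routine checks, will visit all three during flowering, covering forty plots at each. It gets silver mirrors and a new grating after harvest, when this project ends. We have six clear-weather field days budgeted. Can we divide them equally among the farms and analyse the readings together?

A hardware change near a comparison makes me check which readings fall on either side, since good repeatability under each setup can hide disagreement between them. Two MRI calculations of axon radius, for example, can each reproduce nicely while giving different sizes. With canopy spectrometers, changed mirrors or gratings can offset the water index despite a white panel, and data spanning the change need simultaneous readings to join their scales.

That problem requires two configurations in the dataset, and yours will contain one. Every reading precedes the refit and comes from the same stable instrument, so the new optics cannot contribute to a farm difference. Give each farm two days, interleaving visits and keeping to the same hours. Reference as usual and analyse the values together, with ordinary plot and day variation.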